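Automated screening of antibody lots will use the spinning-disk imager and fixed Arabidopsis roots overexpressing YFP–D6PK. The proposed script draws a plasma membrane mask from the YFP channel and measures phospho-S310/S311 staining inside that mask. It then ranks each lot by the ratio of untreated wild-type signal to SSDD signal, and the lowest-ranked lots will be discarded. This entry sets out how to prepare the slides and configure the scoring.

A working phospho-S310/S311 antibody gives no plasma membrane staining of untreated wild-type YFP–D6PK in these roots, although it does stain SSDD there. Wild type becomes clearly stained inside cells after brefeldin A (BFA). The proposed ratio would therefore put good lots at the bottom.

1. For each lot, prepare wild type given 10 µM BFA for 30 minutes and a matching mock. This pair supplies the real positive comparison.
2. Extend the mask to include the cell interior, because a membrane outline excludes the informative signal.
3. Score the gain in internal staining and the antibody–YFP correlation, which should go from moderate to strong. Inspect a few masks by eye to confirm that the script captures internal compartments.
4. Include BFA-treated d6pk d6pkl1 d6pkl2 roots, outlined with a wall stain because they lack YFP. They should gain no cytosolic signal.
5. Remove SSDD from the denominator, since its staining shows detection of the mimic.

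Keep every lot that passes steps 3 and 4 and shows phosphatase-sensitive binding on a blot.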